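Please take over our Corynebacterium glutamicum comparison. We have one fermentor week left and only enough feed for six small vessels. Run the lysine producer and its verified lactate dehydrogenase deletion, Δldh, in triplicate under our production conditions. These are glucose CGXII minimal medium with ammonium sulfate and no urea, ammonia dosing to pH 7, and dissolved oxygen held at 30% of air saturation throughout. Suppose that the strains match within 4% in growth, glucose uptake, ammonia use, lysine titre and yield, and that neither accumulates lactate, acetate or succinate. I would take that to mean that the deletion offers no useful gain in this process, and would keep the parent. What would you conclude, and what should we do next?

Your reading depends on whether this comparison gives the deletion a fair chance to help, so I looked for ways it could hide a gain. The obvious one is oxygen. C. glutamicum is known to make lactate mainly when oxygen runs short, and holding 30% of air saturation leaves little for the deletion to prevent. That would be a flaw if you were asking about oxygen-limited culture or a poorly mixed tank. You are asking about these production conditions, though, so starving vessels of oxygen would spend your last feed on a different process.

The parent could also make lactate briefly and consume it again, which would escape a measurement of accumulation. But any worthwhile cost of that cycling should appear in glucose uptake, growth or lysine yield, and all of those match. Likewise, the mutant might simply divert pyruvate into another waste product, yet acetate and succinate are absent and the yield is unchanged. A failed deletion is excluded by your verification.

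I also considered whether the medium could cap both strains at the same level. Leaving out urea removes a nitrogen source, and if base addition depended on lactate production, the mutant might receive less ammonia. However, ammonium sulfate supplies nitrogen, ammonium assimilation itself acidifies the broth and triggers dosing, and both strains use the same amount of ammonia. Nothing suggests a hidden difference in nitrogen supply, and this is in any case the medium you produce in.

What remains is resolution. Three vessels per strain cannot establish exact equality or exclude an advantage of a few percent. Still, agreement within 4% across all these measures, together with no lactate to recover, makes a useful hidden gain unlikely. The measurements and the physiology point the same way.

I would run the six vessels as you have specified, three per strain. If they come out as you describe, I would be confident in concluding that Δldh offers no useful gain in this process, and I would keep the parent and close the comparison.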